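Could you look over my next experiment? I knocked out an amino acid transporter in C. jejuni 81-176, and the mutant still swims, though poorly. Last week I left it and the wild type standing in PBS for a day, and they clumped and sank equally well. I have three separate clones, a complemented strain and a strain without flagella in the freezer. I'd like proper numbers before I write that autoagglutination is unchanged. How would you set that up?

Cells with partly impaired flagella can settle like wild type in one liquid and lag behind in another. Your weak swimmer could therefore have a defect that PBS hides, and plain broth may hide it too. I would test it in Mueller-Hinton (MH) broth containing 0.002% Tween-20.

Collect all your strains from overnight MH plates. For each, prepare three glass tubes holding 5 mL of MH suspension at OD600 1.0, with 10 µL of 1% Tween-20 per tube. Take off the top 1 mL for a starting reading, blanked with the same medium. Leave the rest on the bench, then gently read the top 1 mL at 24 hours. Percent autoagglutination is 100 × (starting OD − later OD) / starting OD. Keep any 48-hour reading secondary, as the gap may have closed.

Support for this recipe comes from work on just one gene, so run PBS and plain MH alongside it at first. Then confirm under fixed conditions with new cultures and report all three. If the clones lag, check that complementation restores settling.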